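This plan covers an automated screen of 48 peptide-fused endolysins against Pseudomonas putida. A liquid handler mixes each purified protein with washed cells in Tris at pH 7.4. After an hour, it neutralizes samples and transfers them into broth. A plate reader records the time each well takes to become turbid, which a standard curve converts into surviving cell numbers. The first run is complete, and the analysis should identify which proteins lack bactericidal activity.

Negative calls will remain provisional. Regrowth reflects only what happened in the exposure buffer, and fusions that spare cells in Tris at pH 7.4 can kill in HEPES or more alkaline Tris. The robot will therefore test every protein in both buffers at 20 mM, crossed with pH 7.4 and 8.0, transferring samples after 0, 1, 3, 6 and 12 hours. The endpoint will be log10(control survivors/treated survivors), using stable controls for each combination. Reductions reaching one log will be verified by plating three independent cultures. Only proteins negative everywhere will be dropped.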